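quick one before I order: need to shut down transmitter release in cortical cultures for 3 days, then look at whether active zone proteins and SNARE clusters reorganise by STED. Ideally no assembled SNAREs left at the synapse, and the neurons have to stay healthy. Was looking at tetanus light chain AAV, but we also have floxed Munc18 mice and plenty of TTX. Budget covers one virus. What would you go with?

Go with the tetanus light chain AAV. It cleaves VAMP2, blocks evoked and most spontaneous release, and cortical neurons tolerate it well for three days. Deleting Munc18-1 makes neurons degenerate and lowers syntaxin, which would confound your STED. TTX leaves both spontaneous release and SNARE assembly intact.

Order a synapsin-driven version in AAV1 or DJ, with a reporter that leaves your STED channels free. Infect around DIV 10, piloting roughly 10,000 to 100,000 genomes per cell. Expression takes about four to seven days, so count your three days from confirmed cleavage. Look for loss of VAMP2 staining with a cleavage-sensitive antibody, and confirm the block by synaptotagmin-1 antibody uptake or recording.

You won't get zero assembled SNAREs. Existing complexes resist cleavage until they are disassembled, and toxin-insensitive VAMP7 remains. Syntaxin and SNAP-25 also stay associated in boutons, probably as binary complexes promoted by the active zone, so persistent co-clusters need not mean failed cleavage or that clustering is independent of SNARE pairing. Describe the result as loss of VAMP2-dependent complexes, and check how much remains by blotting unboiled samples lysed directly in SDS. That blot misses binary complexes, which fall apart in SDS.

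Use your TTX at 1 µM on sister cultures to show which changes follow from lost spiking alone, and borrow a reporter-only AAV as an infection control if you can. If the three-day window must be exact, purified tetanus toxin at a few nanomolar acts within about a day, though it needs its own safety approval.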